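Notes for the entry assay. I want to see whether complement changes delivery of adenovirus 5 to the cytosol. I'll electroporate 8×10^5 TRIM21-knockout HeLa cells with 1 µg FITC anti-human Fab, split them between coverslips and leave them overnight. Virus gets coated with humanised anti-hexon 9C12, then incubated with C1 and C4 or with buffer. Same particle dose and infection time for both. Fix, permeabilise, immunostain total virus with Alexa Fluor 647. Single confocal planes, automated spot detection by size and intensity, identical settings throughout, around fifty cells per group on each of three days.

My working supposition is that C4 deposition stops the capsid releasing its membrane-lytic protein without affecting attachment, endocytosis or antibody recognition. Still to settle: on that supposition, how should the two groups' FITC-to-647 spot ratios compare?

The obvious expectation is a lower FITC-to-647 ratio with C1 and C4. The electroporated Fab is in the cytosol, so it can gather on the 9C12 coat only after a virion has breached its endosome. If C4 prevents release of protein VI, virions stay behind intact membranes and gain no FITC. The 647 stain, applied after permeabilisation, counts them wherever they are, and with attachment and uptake unchanged that count should be similar in both groups. The TRIM21 knockout keeps escaped particles from being rapidly degraded.

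What could undo this is the software counting Fab clumps or background as FITC spots. To erase or reverse the difference, these would have to swamp the real spots or be commoner in the complement group. But both groups come from the same electroporation, are split before any virus is added, and are analysed with identical settings. Free Fab should be mostly diffuse after a night's recovery, while each exposed capsid concentrates many copies into a bright point. Any stray spots should add about the same small count to both groups, lifting the lower ratio off zero and slightly shrinking the fold difference without changing its direction.

The first reading holds. On my supposition, the C1 and C4 group should have a clearly lower ratio than the buffer group, approaching background if the block is nearly complete, with similar numbers of 647 spots per cell.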